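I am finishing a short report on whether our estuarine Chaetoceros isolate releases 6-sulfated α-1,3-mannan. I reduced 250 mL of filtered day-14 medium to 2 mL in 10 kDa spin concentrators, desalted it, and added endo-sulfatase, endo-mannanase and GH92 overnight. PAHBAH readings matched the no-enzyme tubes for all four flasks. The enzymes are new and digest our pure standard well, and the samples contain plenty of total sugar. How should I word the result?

For now, write "inconclusive." Your standard shows that the enzymes work on clean mannan, yet they can be wholly inactive on concentrated exudate. Spin filters also keep other polymers, possibly including inhibitory fucans. The evidence is slim and the culprit unknown, so compare a mannan spike in leftover concentrate with one in buffer to check.

Take another 200 mL of filtered medium and bind it to anion-exchange resin. Try washing at 1.35 M NaCl and eluting at 2.5 M. Since this isolate is new, keep every salt step and use acid hydrolysis to see which is rich in mannose. Desalt that fraction.

Repeat the digest with 0.01–0.1 mg/mL enzymes in 10 mM MOPS (pH 7.5), 0.5 M NaCl and sea salts, alongside your no-enzyme tubes. Keep PAHBAH, because the product is mostly mannose-6-sulfate. A free-mannose assay would need an additional exo-acting sulfatase.

If the purified fraction is still blank and its spike responds as well as the buffer spike, you can write "not detected" for this particular mannan.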